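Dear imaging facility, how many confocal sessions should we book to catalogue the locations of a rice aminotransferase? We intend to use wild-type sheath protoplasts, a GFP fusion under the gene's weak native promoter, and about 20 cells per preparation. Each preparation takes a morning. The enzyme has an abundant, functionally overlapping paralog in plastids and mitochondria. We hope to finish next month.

The booking depends on which plants you bring. When a rare protein coexists with a common counterpart, one of its locations can go unseen despite sensitive imaging. This is unexplained and rests on one Arabidopsis pair, so it's only a possibility in rice.

If it applies, additional wild-type sessions would just repeat the omission, making your aminotransferase look convincingly restricted to one organelle.

Please obtain a verified paralog knockout before fixing dates, even if that takes you past next month. Then book one session per independent preparation, perhaps five, each about a day after transfection. Every session should cover the native-promoter fusion in knockout and wild type at matched settings, plus a strong-promoter fusion in wild type. Allow time for about 20 cells from each, for tagged paralog as a positive control, and for dye-only cells of both genotypes.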